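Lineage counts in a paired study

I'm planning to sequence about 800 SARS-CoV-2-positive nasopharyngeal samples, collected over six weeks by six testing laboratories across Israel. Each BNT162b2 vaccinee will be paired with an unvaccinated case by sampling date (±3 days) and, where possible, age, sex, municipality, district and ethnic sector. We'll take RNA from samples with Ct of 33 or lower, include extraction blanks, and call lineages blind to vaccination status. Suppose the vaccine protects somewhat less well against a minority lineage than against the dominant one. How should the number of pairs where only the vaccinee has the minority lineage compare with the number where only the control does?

Matching on date and community gives the two members of a pair approximately the same exposure to each lineage. The unvaccinated cases reflect that local mix. Vaccination removes a larger share of dominant-lineage infections than of minority-lineage infections, so the minority lineage becomes more common among the vaccinees who do get infected.

Pairs with the same lineage say nothing about this difference. Among discordant pairs, the expected ratio of vaccinee-only to control-only pairs equals the relative risk remaining after vaccination for the minority lineage divided by that for the dominant one. For illustration, protection of 80% and 90%, respectively, gives 0.20/0.10, or two to one.

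The Ct limit could exclude more vaccinees if vaccination lowers viral load. However, losing vaccinees equally across lineages only reduces the sample size. To erase the excess, the cutoff would have to preferentially remove minority-lineage infections in vaccinees. A lineage that the vaccine controls less well should, if anything, be more likely to pass it, so the predicted direction holds.

With about 400 pairs and a minority share of 5% in controls, the example would give roughly 36 pairs against 18. A rarer lineage or smaller gap in protection would make the difference harder to distinguish from chance. You should expect more pairs in which only the vaccinee has the minority lineage than pairs in which only the control does.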